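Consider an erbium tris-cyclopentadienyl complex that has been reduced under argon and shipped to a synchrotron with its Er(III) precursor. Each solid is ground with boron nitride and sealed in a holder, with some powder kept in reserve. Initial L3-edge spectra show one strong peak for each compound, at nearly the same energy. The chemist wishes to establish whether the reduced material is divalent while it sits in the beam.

Similar peak energies do not demonstrate oxidation. In this ligand family Er(II) is 4f¹¹5d¹, and its diffuse 5d electron lowers the white line by no more than about 1 eV. The more useful distinction is a faint shoulder on the precursor's rising edge, which vanishes on reduction.

Measure the product, the precursor and a 1:1 mixture identically, with a simultaneous calibration foil, in an unfocused beam under vacuum at 100 K or below. Differentiate each normalized spectrum twice, using the same grid and the lightest common smoothing that reproduces the precursor's shoulder. The shoulder becomes an extra minimum 2–3 eV below the white-line maximum.

The product is predominantly divalent if it lacks this minimum while both references display it at comparable noise. A diminished minimum signals trivalent contamination, so compare early and late scans. As confirmation, air exposure should raise the peak slightly, to the trivalent position.

The test has no established detection limit and is known from only one ligand family. Purity figures require a mixture series, and other ligands require their own validation.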